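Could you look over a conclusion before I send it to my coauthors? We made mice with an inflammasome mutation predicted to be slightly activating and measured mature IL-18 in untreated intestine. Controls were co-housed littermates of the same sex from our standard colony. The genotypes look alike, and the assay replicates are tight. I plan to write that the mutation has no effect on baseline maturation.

Writing "no effect" could mistake a hidden phenotype for an absent one. Normal gut flora raise IL-18 in mutants and controls alike, enough to cover a small intrinsic drive. Your careful matching leaves that stimulus in place.

Ask a gnotobiotic unit to rederive the line and breed homozygous and wild-type littermates in verified sterile isolators. Expect several months of work. In those animals, control IL-18 should approach the assay floor, whereas the mutation may keep generating mature cytokine.

Harvest whole ileum and colon from them and from matched standard-colony mice of each genotype. Measure everything in one run, normalized to protein, and look for more cleaved IL-18 by blot before calling any increase maturation. For each segment, test whether the mutant excess is larger germ-free than colonized, using the genotype-by-housing interaction.

The precedent is narrow, so check that your germ-free controls really do fall. Keep the colonized groups too, since some mutations may need microbial ligands. For now, tell your coauthors that no difference was detected under standard housing and the question remains open.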